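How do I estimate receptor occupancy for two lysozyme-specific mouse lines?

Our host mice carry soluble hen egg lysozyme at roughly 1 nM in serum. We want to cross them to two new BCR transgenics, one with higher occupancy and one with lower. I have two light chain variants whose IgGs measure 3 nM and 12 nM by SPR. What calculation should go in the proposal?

Most people would use concentration/(concentration + KD), giving 25% and about 8%. That assumes each antibody keeps its soluble affinity as a BCR. It may not, even for a monomer at equal receptor density, and your high and low lines could come out swapped. Such reversals are sparsely documented and unexplained, but checking costs far less than breeding.

Express both variants and a nonbinder as surface IgM in B cells. Stain the receptor with a Fab and compare the same thin slice of expression. Titrate singly biotinylated lysozyme from below 1 nM until binding plateaus. Do it again with plain lysozyme, washing quickly on a fixed schedule and detecting with an antibody to another epitope.

The number for your proposal is (signal at 1 nM − background)/(plateau − background).

Back it up by loading labeled lysozyme, flooding with unlabeled protein, and fitting the exponential loss above background. The half-life equals 0.693/koff. Assign the high and low labels from these cell measurements, and if the variants look alike, screen more light chains.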